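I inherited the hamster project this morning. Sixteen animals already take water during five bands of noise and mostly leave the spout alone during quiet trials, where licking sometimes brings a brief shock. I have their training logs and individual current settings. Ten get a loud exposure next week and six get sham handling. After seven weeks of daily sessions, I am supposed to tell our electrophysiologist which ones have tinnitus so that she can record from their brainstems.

An animal keeps withholding licks in silence only while licking there sometimes has a cost. If I disconnect the grid after exposure, that restraint will fade, and I will send her normal hamsters labeled positive.

My worry about leaving it connected is that they might learn to treat their ringing as silence. But tinnitus-like licking can outlast light, infrequent punishment, so I will carry the final training conditions forward for all sixteen. That means the weakest one-second shock that breaks spout contact, on no more than half of silent licks, after a two-second grace period. I will allow two per preceding band and ten per session at most.

Each cutoff will be the top of four stable baseline sessions, in licks per silent trial. Her positives must consistently exceed it after at least one band during weeks five to seven.

I am borrowing all this from rats, so my six shams must show that it holds in hamsters. I will also flag animals that seem to recover, since they may simply have relearned.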